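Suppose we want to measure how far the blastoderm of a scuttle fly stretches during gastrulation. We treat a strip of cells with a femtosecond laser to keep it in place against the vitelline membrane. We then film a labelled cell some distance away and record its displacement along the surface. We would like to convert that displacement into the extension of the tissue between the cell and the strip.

If the cell moves by u and the strip by a, extension is u − a. Using u alone assumes a = 0, which requires a lasting bond.

Bonding presumably involves fusing tissue to membrane, so focus exactly where they meet. In Drosophila, this holds throughout mesoderm invagination. Focusing 2–5 μm beneath the tissue surface holds only initially. After detachment, a grows, and u overstates extension.

That rule rests on Drosophila experience alone, so recalibrate here. Track the strip throughout, and set a = 0 only until it releases.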